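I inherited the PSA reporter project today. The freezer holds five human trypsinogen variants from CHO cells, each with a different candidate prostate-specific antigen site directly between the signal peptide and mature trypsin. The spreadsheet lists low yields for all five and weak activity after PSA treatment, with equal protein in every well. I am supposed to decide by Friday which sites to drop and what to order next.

Normally I would rank the sites by activity and discard the weakest, but that blames each site for everything its construct does. All five lack trypsinogen's acidic propeptide. Without it, expression can suffer and activated trypsin can be roughly fourfold less active. Equal loading doesn't rescue the comparison, because equal mass need not contain equal activatable zymogen. Low yield together with low activity makes me suspect the scaffold.

So I won't drop anything on Friday. I'll order the same sites as signal peptide, complete native propeptide, candidate site, mature trypsin, and C-terminal tag. PSA must cut exactly at the mature N-terminus, which will carry the propeptide away too.

I'll express old and new versions together and log yield separately from activity per milligram. That pairing matters because the benefit has little evidence across different sites. Time courses with and without PSA will set the incubation, and then I'll compare activated Vmax divided by untreated Vmax. I also need to confirm that our samples are free of enterokinase, which could still activate the rebuilt reporters.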